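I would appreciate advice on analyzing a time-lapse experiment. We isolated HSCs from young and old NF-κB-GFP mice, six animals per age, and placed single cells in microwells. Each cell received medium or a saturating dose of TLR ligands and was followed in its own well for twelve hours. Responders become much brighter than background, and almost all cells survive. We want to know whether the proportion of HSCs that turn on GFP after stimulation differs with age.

Most people would start by comparing the percentage of cells that turn green at each age, and that is the right analysis here.

The percentage becomes unreliable when it stands in for basal signaling among cells identified as HSCs at harvest. Weak chronic activity may then sit below detection, and strongly activated old cells may already have differentiated out of the gate. In that setting, you would need endogenous readouts, along with tests of inducibility and cell fate. You fixed your denominator before adding the stimulus and followed every cell in its own well. A responder stays in your count whatever it becomes, and the bright induction you can see is itself the outcome you care about.

1. List the wells that held exactly one live cell in the first frame. Apply the same rule to both ages, with the sample labels hidden.

2. Set a positivity threshold from background fluorescence in the medium-only wells, and require it to be exceeded in consecutive frames. Record cells that were already green separately, since they cannot newly turn on.

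3. Score each initially negative cell as a responder if it crosses that threshold within twelve hours. If it divides, count the family once. Keep the few cells that die in the denominator, and report their number.

4. For each mouse and condition, divide responders by initially negative cells. Subtract the medium-only fraction from the stimulated fraction.

5. Compare the six young values with the six old values using Welch's t-test. Plot every animal and give the difference with its confidence interval. Wells from one mouse are not independent replicates.

You can then state the result as measured. If the old values are lower, a smaller proportion of old HSCs switch on the reporter under this stimulus, and your existing movies are enough to support that statement.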